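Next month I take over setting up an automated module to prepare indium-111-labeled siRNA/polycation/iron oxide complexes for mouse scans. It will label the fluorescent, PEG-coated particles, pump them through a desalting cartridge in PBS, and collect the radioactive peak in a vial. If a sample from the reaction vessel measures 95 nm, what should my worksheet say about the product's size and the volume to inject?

I can't copy the reaction vessel's size onto the product vial. In the manual PD-10 procedure with PBS, such particles labeled with stable indium end up mixed with micron-scale aggregates. Whether our pumped cartridge gives the same outcome is something I need to find out, and its radioactivity trace won't tell me.

For commissioning, I'll use stable indium and send only part of a batch through the cartridge, leaving the rest in labeling buffer. I'll match their concentrations and ages, then compare them unfiltered by dynamic light scattering. A coarse population unique to the cartridge sample would trace the problem to desalting.

Unless the collected product proves free of large particles, the line gets a sterile 0.22 µm filter. In the manual procedure, that takes out the aggregates and lets around four fifths of the material through.

Concentration will depend on my collection window, so every final vial needs a fluorescence reading against matching particle standards. The worksheet will define injection volume as dose per kilogram times mouse mass, divided by the concentration measured in that vial.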